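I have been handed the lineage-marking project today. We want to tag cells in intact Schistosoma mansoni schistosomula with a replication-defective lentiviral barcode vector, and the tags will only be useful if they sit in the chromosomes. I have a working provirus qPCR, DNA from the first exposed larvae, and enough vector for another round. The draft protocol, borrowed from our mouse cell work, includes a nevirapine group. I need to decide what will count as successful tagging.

I should expect about the same signal with nevirapine as without it. In intact schistosomula, antiretrovirals can leave the provirus signal undiminished despite integration, even when they need no metabolic activation. The mouse criterion could therefore make me discard tagged larvae. The evidence is limited, so I will keep that group as exploratory.

My decision will rest on comparing DNase-treated vector with an equal dose heated at 65°C for two hours, and on sequencing vector–genome junctions. I will accept tagging if heating abolishes the signal and the vector's terminal CA joins uniquely mapped worm DNA directly.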